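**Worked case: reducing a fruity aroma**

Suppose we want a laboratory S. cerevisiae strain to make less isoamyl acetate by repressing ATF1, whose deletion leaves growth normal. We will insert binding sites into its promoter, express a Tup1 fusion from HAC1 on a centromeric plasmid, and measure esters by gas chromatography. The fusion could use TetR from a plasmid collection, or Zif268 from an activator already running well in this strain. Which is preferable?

Loss of ATF1 activity itself is no threat, since the deletion grows normally.

The real issue is how many other places a silencer can reach. Each base removed from a recognition site makes chance matches four times as common, and repression at just one vital gene can arrest a culture. An activator visiting the same places would not reveal that danger.

Zif268's nine bases imply some 90 matches in yeast, while an exact chance match to TetR's 19 is very unlikely. With Zif268, Tup1 would probably silence far more than ester synthesis, leaving no culture to analyse.

Choose TetR. Despite its record in activators, Zif268 fused to Tup1 fails to yield pickable colonies even at this moderate expression, whereas TetR–Tup1 allows normal growth. Join TetR to Tup1 through a linker bearing an SV40 nuclear localisation signal. Insert four tet operators into the ATF1 promoter, and verify repression there by comparing transcript and ester levels with the edited strain lacking the fusion.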